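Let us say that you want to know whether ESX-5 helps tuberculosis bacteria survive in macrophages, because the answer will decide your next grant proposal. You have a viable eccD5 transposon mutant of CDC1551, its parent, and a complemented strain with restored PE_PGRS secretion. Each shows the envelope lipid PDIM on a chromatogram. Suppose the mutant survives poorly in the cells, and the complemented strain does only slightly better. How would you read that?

You may be tempted to say that PDIM is present, so the envelope is fine and the whole loss belongs to ESX-5. But viable ESX-5 core mutants can make PDIM and remain hypersensitive to ampicillin plus clavulanic acid after complementation. The evidence is slim, and an outer membrane leak is only one possible cause, so check your own strains.

Grow all three to an OD600 of 1.0. Spot 5 µl, neat and at 10-fold and 100-fold dilutions, on triplicate 7H10 plates with and without 30 µg/ml of each drug. You need the clavulanic acid because the native beta-lactamase could hide a leak. The parent should grow, and a known leaky control should fail.

Now look at the complemented strain. Its secretion is back, so if it is still hypersensitive, you have a background defect. That would not prove the defect causes the poor survival, but you could not assign the unrescued loss to eccD5. Claim only the part that complementation reproducibly reverses, and if the plates flag the background, sequence or rebuild before writing the proposal.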